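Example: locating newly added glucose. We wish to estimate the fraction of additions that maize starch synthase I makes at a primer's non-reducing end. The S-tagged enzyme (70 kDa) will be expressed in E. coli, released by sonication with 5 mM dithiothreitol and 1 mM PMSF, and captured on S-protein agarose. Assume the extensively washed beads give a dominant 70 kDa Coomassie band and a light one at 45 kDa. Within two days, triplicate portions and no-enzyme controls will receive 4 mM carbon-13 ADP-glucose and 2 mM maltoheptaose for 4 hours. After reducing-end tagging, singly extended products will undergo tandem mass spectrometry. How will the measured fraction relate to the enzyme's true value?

Your no-enzyme controls lack everything that came from E. coli as well as the synthase, so a contaminating activity would not cancel. That makes the 45 kDa band worth considering, although it is most likely a tagged fragment or an unrelated host protein. To change the fraction, it would have to add or move labelled glucose at a rate comparable to that of the much more abundant synthase. Bacterial glycogen synthase could use ADP-glucose, but it also adds at the non-reducing end, and it could conceal a different specificity only by making much of the product. Amylomaltase could shuffle residues, but it is much larger than 45 kDa and would reveal itself through a ladder of shorter and longer chains. Neither is likely to contribute much on extensively washed affinity beads.

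The other assumption is that the two possible products are measured equally well. They are chemically the same maltooctaose, differing only in isotope position, so tagging, recovery and ionisation really do cancel. Natural carbon-13 in any maltooctaose contaminating the primer could overlap with a singly labelled product, but your controls contain that same impurity, and uniformly labelled glucose moves the product six mass units clear. Compare labelled and unlabelled versions of the same tag-bearing fragment, so that fragmentation efficiency cancels too. Sodium adducts are preferable because they minimise rearrangement.

The measured fraction should therefore be close to the true value, which I expect to be essentially 100% non-reducing-end addition. The labelled octamer should lose its label with the first residue removed from the non-reducing end, leaving tag-bearing fragments of one to seven residues unlabelled after natural-abundance correction. A shortfall of a few percent would more likely reflect analytical background than a second mode of addition.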